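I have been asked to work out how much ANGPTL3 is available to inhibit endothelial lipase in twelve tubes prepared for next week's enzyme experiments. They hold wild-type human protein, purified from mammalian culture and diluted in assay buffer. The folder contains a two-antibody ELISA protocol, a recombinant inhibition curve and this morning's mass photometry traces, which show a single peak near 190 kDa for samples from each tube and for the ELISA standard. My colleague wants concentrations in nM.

I first need to decide whether the ELISA counts the form that inhibits. A sandwich against two epitopes detects monomers as well as trimers, and inhibition requires trimers. That causes trouble in human serum, where most ANGPTL3 appears to be full-length monomer while the standard is mostly trimer. For serum, I would use one monoclonal for both capture and detection.

These tubes hold purified protein, however, and the peak near 190 kDa is intact trimer. The standard has the same peak. There is no appreciable monomer pool to inflate the reading, so total concentration is effectively trimer concentration. I will use the existing ELISA.

1. I will prepare a fresh standard series and buffer blanks, matching the final diluent between standards and samples.
2. I will run each tube in duplicate at two dilutions expected to fall within the working range.
3. I will fit a four-parameter logistic curve, check that the standards back-calculate acceptably, and repeat any sample that falls outside the range.
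4. I will multiply by the dilution factors, confirm that the two dilutions agree, and average them.
5. I will divide ng/mL by 190 to obtain nM trimer. For example, 950 ng/mL would be 5 nM. I will label the column as trimer molarity so that nobody mistakes it for the concentration of individual chains.
6. I will allow for the further dilution into the enzyme reaction, then use the inhibition curve to choose volumes spanning its steep region. This is reasonable because the curve and the tubes both involve recombinant trimer in vitro.

My colleague will get the concentrations, suggested volumes and photometry traces. The enzyme experiment should include its usual control without inhibitor. Nothing here calls for building another assay.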